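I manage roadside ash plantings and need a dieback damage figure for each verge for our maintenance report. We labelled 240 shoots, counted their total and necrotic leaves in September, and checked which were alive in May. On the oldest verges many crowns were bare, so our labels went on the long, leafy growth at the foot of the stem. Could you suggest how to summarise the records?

Give each verge separate figures for ordinary and very vigorous shoots. Your leafy basal growth is probably collar sprouts, which can show little necrosis and survive winter even on highly susceptible ash. A single average could make your worst verges look healthy.

Split the records at more than 20 leaves per shoot. For each class, divide necrotic leaves by total leaves and dead shoots by shoots scored. Compare verges on ordinary shoots, reporting bare crowns alongside. Evidence for this cutoff is thin, so check it by plotting both outcomes against leaf count within verges.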